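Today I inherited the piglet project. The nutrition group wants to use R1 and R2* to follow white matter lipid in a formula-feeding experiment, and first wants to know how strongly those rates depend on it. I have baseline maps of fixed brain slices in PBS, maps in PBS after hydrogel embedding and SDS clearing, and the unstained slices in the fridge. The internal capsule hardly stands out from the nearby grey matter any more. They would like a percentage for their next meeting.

Above all, I need to rescan these slices at their original size. Clearing can as much as triple tissue volume, and storage in PBS won't have undone that. If I convert the faded capsule straight into a percentage, I may be counting added water as lost lipid.

I'll put them in 47.5% 2,2′-thiodiethanol (TDE), wait until dimensions and rates hold steady, and scan with a tube of the solution. The hope that contrast partly returns rests on slight evidence from old human brain. Piglet tissue could behave differently, so I must check grey and white volumes against the first maps and assess each rate separately.

Then I'll take white minus grey as C and work out 1 − C(after)/C(baseline) twice, for PBS and for TDE. The group gets both numbers, with the volumes.

What else could mislead me? TDE shifts relaxation and has protons of its own, so I'll look at the reference tube and echo decays. I also want iron and lipid stains on spare tissue. Even then, I can't call either number purely lipid.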